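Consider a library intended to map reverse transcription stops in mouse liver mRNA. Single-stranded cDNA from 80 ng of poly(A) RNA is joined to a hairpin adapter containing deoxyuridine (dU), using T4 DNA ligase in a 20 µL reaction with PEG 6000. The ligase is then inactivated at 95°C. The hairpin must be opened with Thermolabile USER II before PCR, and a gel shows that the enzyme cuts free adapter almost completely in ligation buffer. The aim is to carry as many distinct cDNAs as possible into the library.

Purify the ligation before adding USER II, however scarce the sample. In the heated ligation mixture, expect only about a tenth of ligated product to be cleaved, even after twofold dilution. Free adapter in ligation buffer does not reveal this problem. A column costs about a tenth of the material but allows most of the remainder to be cut, giving roughly eight times more template. Unopened hairpins amplify poorly, and extra cycles are unlikely to restore lost complexity.

1. Choose an adapter with dU in the paired stem, which is cleaved better than the loop.
2. Bring the cooled ligation to 50 µL with water.
3. Purify on a silica column that retains short single strands, such as RNA Clean & Concentrator, and elute in 16 µL water.
4. Add 2 µL of 10× CutSmart buffer and 2 µL of USER II (1 U/µL).
5. Incubate at 37°C for 15 minutes. More enzyme or time is not an established substitute for cleanup.
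6. Column-purify again to remove most of the short adapter fragments, which could form dimers with primers. This replaces gel purification here.
7. Retitrate PCR cycles, since fewer may be needed.

To verify cleavage, take a defined-length cDNA mimic through the whole workflow, including heating. Run equal amounts with and without USER II on a denaturing gel and quantify the intact ligated band:

Cleaved fraction = 1 − (treated intensity / untreated intensity).

Measure column recovery separately with a product-sized oligonucleotide, then calculate:

Usable template = cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery.

Roughly two thirds of ligated molecules should remain usable. These expectations rest on model oligonucleotides, and trace samples may recover less well. The cause of the inhibition is unknown. Kits validated for direct USER addition can still be used as directed, but their success does not transfer automatically to this reaction.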